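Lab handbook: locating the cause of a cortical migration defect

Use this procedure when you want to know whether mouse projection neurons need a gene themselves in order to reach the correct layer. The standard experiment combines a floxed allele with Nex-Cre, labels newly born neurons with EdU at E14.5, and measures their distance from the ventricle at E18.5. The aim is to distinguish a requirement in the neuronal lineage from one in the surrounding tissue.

1. Cross Cre;fl/+ with fl/fl, or with fl/+ if homozygous breeders are scarce, and keep the Cre-negative fl/fl embryos. They matter most, because comparing Cre;fl/fl only with Cre;fl/+ cannot separate deletion from an allele that never worked properly. A floxed Lhx5 allele gives null-like forebrain defects without Cre, even with its cassette gone and its loxP sites in introns. Nobody knows how common this is, so we always check.

2. Score neuron positions blind in those three groups and in Cre-negative fl/+ littermates. Match stages, since position changes with age.

3. Stain all four groups for the protein while the neurons are migrating. RNA is insufficient evidence, because that Lhx5 allele still gives an in situ signal where antibody staining is undetectable.

4. If Cre-negative homozygotes are abnormal, genotype them for the deleted allele, which a Cre parent can transmit. If it is absent, record the floxed allele as impaired and credit Cre only with any extra displacement.

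5. Assign a defect unique to Cre;fl/fl to the neuronal lineage when Cre-negative homozygotes have normal protein and positions. When both homozygous groups are equally affected, remove "cell-autonomous" from your conclusions.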